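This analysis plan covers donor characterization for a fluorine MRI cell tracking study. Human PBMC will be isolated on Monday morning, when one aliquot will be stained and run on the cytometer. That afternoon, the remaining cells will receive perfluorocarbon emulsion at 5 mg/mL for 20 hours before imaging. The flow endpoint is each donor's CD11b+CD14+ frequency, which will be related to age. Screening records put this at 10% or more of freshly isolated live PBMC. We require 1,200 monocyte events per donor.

Monocyte counts need a large extra allowance when PBMC are analyzed after overnight perfluorocarbon labeling, which can leave the measured frequency around a tenth of that in unlabeled cultures. Here, the aliquot is stained and acquired before any emulsion is added. Labeling cannot affect it, so the screening frequency is the appropriate basis for an ordinary calculation.

The minimum acquisition is 1,200 / 0.10 = 12,000 live CD45+ singlets. We will double this to 24,000 to cover variation between blood draws. Assuming 95% viability and 60% retention through staining and gating, this requires 24,000 / (0.95 × 0.60), or about 42,000 cells. We will stain 100,000 for ease of handling.

Gating will proceed through singlets, live cells and CD45+ cells to the CD11b+CD14+ population. The operator will confirm that the gate holds at least 1,200 events before unloading the tube. Frequencies will be analyzed against age as measured and reported as the composition of the freshly isolated PBMC.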